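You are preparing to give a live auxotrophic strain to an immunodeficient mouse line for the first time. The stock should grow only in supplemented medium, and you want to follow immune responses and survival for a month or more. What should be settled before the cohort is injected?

Auxotrophs can multiply and kill without reverting, so culture cannot establish safety. Toxoplasma OMP, at 10^6 tachyzoites intraperitoneally, kills C57BL/6 Rag1−/− mice in two to three weeks.

Pilot your planned dose in about four mutants and four wild-type controls, watching beyond day 21 with humane endpoints. Count organisms from sick mice, then wash and reculture them with and without supplement. Replace the stock if they grow unsupplemented. If illness or rising counts occur despite continued dependence, change strain or dose and pilot again. If neither occurs, inject the cohort.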